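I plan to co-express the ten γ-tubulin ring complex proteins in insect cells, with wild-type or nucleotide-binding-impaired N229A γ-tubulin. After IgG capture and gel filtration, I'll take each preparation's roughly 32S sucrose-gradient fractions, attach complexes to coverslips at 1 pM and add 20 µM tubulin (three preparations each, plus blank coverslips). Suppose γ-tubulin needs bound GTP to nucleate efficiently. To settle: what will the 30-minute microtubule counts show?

If these counts misled you despite clean blanks and matching gradients, the likeliest culprit would be attachment. A nominal 1 pM doesn't guarantee equal numbers of complexes on the glass, and fewer attached mutant complexes would look like poor nucleation. Concentration errors and adsorption losses could plausibly give a twofold difference, but a consistent severalfold bias across three preparations is unlikely from a substitution in the nucleotide pocket. If the complexes carry a fluorescent tag, counting spots removes this concern.

One step earlier, N229A might impair folding or assembly. Your 32S selection excludes grossly incomplete complexes, so any remaining defect would be subtle. That limits how precisely you can attribute the mechanism to GTP, but it doesn't reverse the prediction.

Further back, insect γ-tubulin could enter the mutant rings and rescue activity unseen. It would have to fill a substantial share of the fourteen positions, whereas overexpressed protein should greatly outnumber it. At most, I'd expect a little residual activity.

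Under your supposition, wild-type coverslips should accumulate microtubules over the 30 minutes, while N229A coverslips should show markedly fewer in all three preparations, possibly approaching the blanks. Blanks should have few, because spontaneous nucleation at 20 µM tubulin is usually limited without stabilisers. Only a small fraction of wild-type complexes may fire, so count enough fields. The GTP supplied for polymerisation could partly occupy a weakened site, so mutant counts needn't reach zero. Microtubules that do form should grow at similar rates, with the difference lying in their number.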